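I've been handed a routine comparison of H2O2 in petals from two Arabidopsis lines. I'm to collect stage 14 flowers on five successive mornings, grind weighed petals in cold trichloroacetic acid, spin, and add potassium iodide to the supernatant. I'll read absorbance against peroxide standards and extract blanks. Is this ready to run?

Iodide, petals and five days make me pause. A reagent that consumes one metabolite can shift a connected one, and then both effects get blamed on the first. Buds repeatedly dosed with iodide can develop petals with a higher superoxide signal, so their phenotypes can't be pinned on peroxide loss alone. That response is unexplained and differs between labs, and I'd check with a second stain if I were dosing plants.

But it needs living tissue exposed to iodide. Mine meets iodide only after the cells are broken and their proteins precipitated. The five mornings are just separate harvests, and nothing remains that could develop differently.

So I'll run it as written. I'll keep extracts cold, give samples and standards equal time with iodide in the dark, subtract the blanks and express the results per unit fresh weight.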